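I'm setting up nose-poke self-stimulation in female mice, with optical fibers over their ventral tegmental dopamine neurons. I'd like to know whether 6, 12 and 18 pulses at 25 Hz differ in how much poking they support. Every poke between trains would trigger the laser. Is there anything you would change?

Yes. Once poking is stable, try making pokes ineffective for 1 s after each train ends. Lever-pressing male mice respond similarly for 4, 8 and 16 pulses without that pause, but with it, longer trains sustain more pressing.

Your preparation differs, and findings vary across labs, so test 6 and 18 pulses at 0 and 1 s within animals, counterbalanced. Compare poke rates outside stimulation. A widening gap reveals hidden differences. Also pilot ratios averaging 5–10 responses, which separate frequencies in rats but aren't established for duration. Begin at 1 s and tune from there.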